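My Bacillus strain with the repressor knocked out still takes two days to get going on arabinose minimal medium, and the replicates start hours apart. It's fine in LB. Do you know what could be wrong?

My best bet is the medium or the shift from LB, since long, scattered lags suggest that few cells start growing. Run the parent and knockout on both glucose and arabinose.

If glucose is slow too, check auxotrophies (B. subtilis 168 needs tryptophan, about 50 mg/L), and supply iron, manganese and about 0.1% glutamate. Preculture in minimal medium with 0.02% casamino acids, then inoculate washed, exponential cells at OD 0.05 with good aeration.

If only the knockout struggles on arabinose, suspect a polar effect or toxic sugar phosphate buildup from derepression. Try less arabinose and an independent, markerless clone.

Also restreak a late culture and retest it. If it now starts promptly, you're probably selecting suppressors, which are worth sequencing.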